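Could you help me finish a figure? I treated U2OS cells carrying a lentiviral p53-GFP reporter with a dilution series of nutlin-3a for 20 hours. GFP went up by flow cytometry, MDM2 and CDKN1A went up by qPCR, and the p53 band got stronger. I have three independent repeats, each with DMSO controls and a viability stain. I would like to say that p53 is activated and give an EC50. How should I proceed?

You can make that claim with what you have. I would hesitate if your compound were an intercalator that loosens nucleosomes, since those can turn on integrated reporters and native targets even where p53 is missing. Not every lab sees that, so test it with a knockout if you ever move to such compounds. Nutlin-3a works by binding MDM2 and blocking its interaction with p53, so that concern does not apply here.

1. Gate on live single cells and take the median GFP intensity, subtracting the autofluorescence of cells without the reporter.
2. Divide each value by the DMSO value from the same repeat.
3. Fit a four-parameter logistic curve against log concentration for each repeat. Report the geometric mean EC50 and its spread, provided the curves reach a plateau.
4. Normalize the qPCR to stable reference genes and plot expression relative to DMSO.
5. Show the blot and viability data beside the curves.

Your legend can then state that nutlin-3a activated p53, as shown by the reporter and confirmed by endogenous targets.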